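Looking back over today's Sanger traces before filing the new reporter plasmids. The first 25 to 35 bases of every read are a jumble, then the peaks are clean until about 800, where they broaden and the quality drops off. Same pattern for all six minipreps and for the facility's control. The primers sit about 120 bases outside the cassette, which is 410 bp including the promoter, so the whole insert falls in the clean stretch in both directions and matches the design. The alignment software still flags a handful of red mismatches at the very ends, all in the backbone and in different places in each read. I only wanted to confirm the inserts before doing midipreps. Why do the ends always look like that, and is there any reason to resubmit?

There's no reason to resubmit, so go ahead with the midipreps. Your cassette lies at roughly bases 120 to 530 of each read, comfortably within the good stretch, and both strands match the design.

The ends look that way because of how capillary sequencing works, which is why the facility's control does it too:

1. At the start, very short fragments migrate irregularly because the dyes strongly affect their mobility. They are also partly lost during cleanup, so the first few dozen calls are unreliable.
2. At the far end, one extra base makes very little proportional difference to fragment length. The peaks also spread and weaken, so neighbours merge after about 800 bases.
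3. The software still calls bases in both regions, and the aligner marks the wrong guesses red. A real mutation would appear as a clean peak at the same position in every good read covering it in that clone.

Trim the reads at about Q20, or simply keep bases 40 to 750, and realign. The red marks should disappear. File the original trace files with the plasmid maps, noting that the cassette was verified on both strands, and grow the midipreps from the same clones you sequenced. Those cultures are also a convenient source for glycerol stocks.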